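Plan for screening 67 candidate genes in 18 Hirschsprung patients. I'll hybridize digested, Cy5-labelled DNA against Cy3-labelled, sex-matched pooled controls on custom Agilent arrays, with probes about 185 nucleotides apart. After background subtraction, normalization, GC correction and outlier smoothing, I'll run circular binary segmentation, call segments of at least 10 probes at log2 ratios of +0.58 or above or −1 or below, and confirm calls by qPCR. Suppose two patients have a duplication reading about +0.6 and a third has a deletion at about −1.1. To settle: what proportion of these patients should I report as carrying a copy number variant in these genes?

Let's put the expected signals next to the cutoffs. A heterozygous duplication gives log2(3/2), or +0.585, and a heterozygous deletion gives log2(1/2), or −1. Our thresholds sit right on those values, so even a perfect array would put about half of the true events on the wrong side. Real arrays usually compress ratios toward zero, which makes the losses worse.

How close are our calls? If probe noise is roughly 0.2, a ten-probe mean has an uncertainty of about 0.06. The two duplications clear the line by only 0.02, so a slightly different normalization or segment boundary could remove both. Meanwhile, a real duplication at +0.5 or deletion at −0.85 would be many standard errors from zero and still go uncalled. Our three calls are probably real, but qPCR on those alone can't reveal what we discarded. Each missed carrier adds almost six percentage points, and missing as many as we found is quite plausible.

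We also need ten probes, or roughly 1.7 kb, so smaller events are invisible. That is a reasonable limit as long as we state it.

So we shouldn't report 3 of 18, or 17%, as the carrier proportion yet. If qPCR confirms the calls, it is a minimum and may well be an undercount. We should re-call the existing data at about +0.3 and −0.5, compare with a second algorithm, and test all candidates by qPCR. We then report confirmed carriers out of 18, with the size limit, without implying that the variants cause the disease.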